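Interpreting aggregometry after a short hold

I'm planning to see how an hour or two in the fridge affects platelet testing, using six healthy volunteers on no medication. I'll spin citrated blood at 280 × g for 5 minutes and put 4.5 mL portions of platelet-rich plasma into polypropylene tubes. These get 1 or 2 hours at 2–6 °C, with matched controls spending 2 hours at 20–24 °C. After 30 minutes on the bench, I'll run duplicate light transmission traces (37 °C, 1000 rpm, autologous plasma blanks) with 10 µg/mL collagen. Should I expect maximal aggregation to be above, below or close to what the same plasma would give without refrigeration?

The aggregometer measures how much the plasma clears as platelets form large clumps, scaled between its starting turbidity and the plasma blank. So I first wonder whether chilling could remove platelets beforehand through clumping, sticking or lysis. Maximal aggregation is fairly insensitive to count until it falls below roughly 150 × 10⁹/L, which would usually mean losing around half the platelets. One or two hours in citrate and polypropylene should cost far fewer, and each trace is scaled to its own baseline.

Cold also rounds platelets and primes them, which could alter light scattering or cause some spontaneous aggregation on stirring. However, much of the shape change after such a short exposure reverses on rewarming. If the platelets had stopped responding to collagen, I would see a flat or shallow trace, since these small effects could not imitate full aggregation. Priming, meanwhile, has little room to show, because 10 µg/mL collagen already drives healthy platelets near their ceiling.

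I expect maximal aggregation after either cold hold to be close to the unrefrigerated value, roughly 70 to 90% in both. That would show a preserved response to strong collagen stimulation, although sensitivity to weaker stimuli could still differ.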